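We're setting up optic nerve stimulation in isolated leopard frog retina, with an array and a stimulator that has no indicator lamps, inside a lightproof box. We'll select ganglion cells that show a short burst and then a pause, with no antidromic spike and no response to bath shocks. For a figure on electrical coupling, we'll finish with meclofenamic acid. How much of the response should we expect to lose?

Stray light timed to the pulse is an obvious worry in retina, but your dark box and lampless stimulator dispose of it.

Less obviously, you speak of "the response" when you have two successive effects of an unnatural drive. Such a drive can both send signals through a network and temporarily change its members, so cutting a connection may remove only part of what you see. Your selection rules don't distinguish those possibilities. If you assume that burst and pause both report coupling, you could overstate it, or discard a successful drug application because the burst remains.

My guess is that you'll lose the pause and keep much of the burst. That is what happens in salamander, where the burst may partly reflect a stimulation-induced shift in intrinsic excitability. The explanation is unproven, and in frog even the pattern is only a suspicion.

To settle the pattern, follow cells firing above 1 Hz through 100–200 shocks, 1–1.5 seconds apart, before and during 100 µM meclofenamic acid. Test the first tens of milliseconds and the following hundreds separately against baseline. If both phases persist, you have no internal evidence that the drug acted. If only the pause goes, build the coupling figure around it, and say that gap junctions alone are unlikely to account for the burst.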